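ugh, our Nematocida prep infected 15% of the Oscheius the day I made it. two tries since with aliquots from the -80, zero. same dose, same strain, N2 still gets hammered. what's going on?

My bet is that the prep lost some infectivity at −80 and N2 is hiding it. N2 can be saturated even after a big drop in live spores, while a marginal host like your Oscheius falls to zero. Spore counts won't show this, because dead spores still count. It isn't clear how fast this happens, or whether freezing or age is to blame.

Make a fresh prep and use it that day, unfrozen, alongside your old aliquots on both hosts. Give Oscheius 1, 3 and 10 times the usual dose, and N2 a dilution series down to 1:1,000, scoring about 100 worms each before secondary spread. If only fresh spores infect Oscheius at the usual dose, that's very likely your answer, especially if frozen ones fall off sooner on N2. Raise the dose if that rescues it, or use fresh spores for this host.

If fresh spores fail too, suspect the worms' stage or condition. Match the original age and use a well-fed, clean culture, or thaw an earlier stock. Also recheck the original images for meronts inside gut cells, since spores in the lumen aren't infection, and make sure those positives weren't stray N2 carried over in the prep.

For routine N2 work, freeze single-use aliquots and titre them after thawing at a dose that infects about half of N2. To check whether they'll do for Oscheius, test one prep on it fresh and again after your intended storage time. Keep the parasite going in live cultures, and use same-day spores before calling any species uninfected, with this Oscheius as your sensitivity control.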